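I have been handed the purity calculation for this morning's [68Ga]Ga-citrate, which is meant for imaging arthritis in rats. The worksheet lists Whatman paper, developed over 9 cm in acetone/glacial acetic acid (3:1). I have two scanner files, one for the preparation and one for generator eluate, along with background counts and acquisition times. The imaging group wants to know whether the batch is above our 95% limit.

First, could any unlabelled gallium be sitting under my product peak? That can happen on paper in aqueous acetate/acetic acid, where free 68Ga may split between Rf 0.2 and 0.95. The fast part overlaps gallium citrate and inflates purity. In that case I would move to iTLC-SG, where the two run near 0.1 and 0.9, with a second strip in acid-citrate-dextrose for colloid.

These strips, though, were developed in acetone/acetic acid. In that solvent, paper holds free gallium near 0.3 while the product reaches the front. I have no reason to change the support or repeat the run.

Laboratories do not all see the same migration, so I will take my usual look at the eluate file. It should show one slow peak and nothing in the product region. Then I will put the boundary on the baseline between the two peak positions and correct for background and decay.

Purity (%) is 100 × product counts / total strip counts. If that exceeds 95%, I will report that the batch meets the limit.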